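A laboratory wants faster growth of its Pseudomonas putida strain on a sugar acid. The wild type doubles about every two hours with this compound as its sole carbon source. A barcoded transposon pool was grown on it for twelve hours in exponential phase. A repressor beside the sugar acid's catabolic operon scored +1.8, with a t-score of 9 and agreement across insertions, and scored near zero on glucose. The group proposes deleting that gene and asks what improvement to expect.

The parent already doubles every two hours on this substrate, so the scores are measured against a growing background. A top hit is most misleading when the parent cannot grow. In that case a barely growing mutant can take over, and it is worth building a double with a second repressor immediately. Here the whole pathway already operates, and the score can be read as an ordinary growth advantage.

A lineage growing at r doublings per hour expands by 2^(rT) in T hours. Fitness is the log2 change in abundance relative to a typical mutant, which grows like the parent. Therefore

f ≈ (r_mutant − r_parent) × T,

and so

r_mutant ≈ r_parent + f/T.

Substitution gives 0.5 + 1.8/12 = 0.65 doublings per hour. That corresponds to a doubling time of roughly an hour and a half, or a rate about 30% higher, assuming that the advantage was steady throughout the incubation.

The group should go ahead with the single in-frame deletion. Replicated growth curves beside the wild type will show whether the clean deletion reproduces the advantage of the insertions.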